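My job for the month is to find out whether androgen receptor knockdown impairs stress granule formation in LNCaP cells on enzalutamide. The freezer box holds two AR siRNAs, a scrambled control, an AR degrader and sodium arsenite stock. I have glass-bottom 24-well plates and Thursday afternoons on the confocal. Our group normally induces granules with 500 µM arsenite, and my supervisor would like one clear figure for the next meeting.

The arsenite dose will decide whether this figure means anything. Our normal amount is about 25 times what I need. Anything over roughly 100 µM should hide AR's contribution, probably by driving assembly too hard for a helper to matter. Enzalutamide primes these cells to respond to around 20 µM, which is otherwise too weak, and that combination is where I should look.

First I will calibrate. Scrambled-control cells get 24 hours of 10 µM enzalutamide or vehicle, then 60 minutes at 0, 10, 20, 50 or 100 µM arsenite. I will keep the lowest dose with unmistakable granules in the enzalutamide row and only background in the vehicle row. Using the vehicle row's half-maximum would ignore the priming and put me too high.

Then comes the real plate, with scrambled and knockdown cells pretreated the same way. I need drug-only and arsenite-only wells, both at background, and I will drop the dose if the latter show granules. One pair of wells gets 500 µM purely to prove that the cells are capable.

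I will fix sister wells at 30, 60 and 75 minutes, stain G3BP1, and plot the positive fraction for knockdown against scrambled under both agents. I expect knockdown to trail at 30 and 60 and draw nearly level by 75, so a late endpoint alone would mislead me. If my controls are unusually quick or slow, the times move with them. A closing gap gets labeled "delayed assembly," since it cannot show that AR is essential.

The window is based on just one line and one siRNA, so I will use both of ours. I will also save lysates to confirm that G3BP1, YTHDF3, YB-1 and CAPRIN1 are unaffected.

Finally, I will run the degrader alongside, with qPCR to confirm that AR mRNA remains. If only the siRNAs slow assembly, the transcript is the likely contributor.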